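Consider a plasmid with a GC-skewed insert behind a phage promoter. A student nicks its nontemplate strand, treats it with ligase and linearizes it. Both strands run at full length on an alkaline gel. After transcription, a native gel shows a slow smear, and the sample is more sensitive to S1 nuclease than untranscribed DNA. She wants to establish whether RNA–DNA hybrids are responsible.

RNase H can increase S1 cleavage when an R-loop begins at a nontemplate nick, because the freed strand may fold on itself and leave the template bare once the RNA is removed. Here the nick was sealed before transcription, as the alkaline gel confirms. The displaced strand is anchored at both ends and should reanneal, so the standard control applies. Treat transcribed DNA with and without RNase H, probe with S1, and compare with untranscribed DNA. Loss of the slow smear with RNase H alone, together with loss of the extra S1 sensitivity, indicates R-loops.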